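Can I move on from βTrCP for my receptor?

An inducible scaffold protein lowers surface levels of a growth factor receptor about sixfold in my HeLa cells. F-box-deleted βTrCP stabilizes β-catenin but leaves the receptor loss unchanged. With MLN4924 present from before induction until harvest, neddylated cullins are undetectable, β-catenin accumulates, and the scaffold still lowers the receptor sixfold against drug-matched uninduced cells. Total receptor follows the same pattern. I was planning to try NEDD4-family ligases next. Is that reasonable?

Yes, go ahead. The deciding fact is that the scaffold keeps its full effect in MLN4924. βTrCP works within an SCF complex, which needs Cullin1 neddylation for normal activity. You have blocked that for both paralogs, shown that the block worked, and used the right baseline.

I would answer differently if the F-box deletion were your only evidence, or if the drug had rescued the receptor. That construct sometimes protects a control substrate while failing, at any dose tested, to protect another dependent target. In that situation you would knock out both paralogs, return each separately because they may not be interchangeable, and compare the scaffold with a ligase-binding mutant, allowing for effects on its other partners. Here an independent test already argues against cullin ligases, so making those lines would be a poor use of your time.

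For the NEDD4 family, look for PPxY motifs in the scaffold and receptor, and deplete the members your cells express. Keep scoring uninduced signal divided by induced signal within each treatment, and look for a fall toward one.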